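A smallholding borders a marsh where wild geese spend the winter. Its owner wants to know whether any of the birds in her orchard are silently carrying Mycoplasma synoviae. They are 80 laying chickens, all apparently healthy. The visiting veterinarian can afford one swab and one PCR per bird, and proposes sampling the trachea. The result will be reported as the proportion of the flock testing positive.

Start with how a positive result arises. A bird must carry the organism, the swab must collect it, and the assay must detect its DNA. Ignoring false positives, we have:

Expected positive fraction = p × s × a.

Here p is the true carriage rate, s is the chance that a swab from the chosen site collects the organism from a carrier, and a is the chance of detecting it once collected. Since a cannot exceed one, no assay can make up for a small s. The swab should therefore go where the organism lives.

In apparently healthy wild geese, limited evidence indicates that s is small at the throat and much larger at the cloaca, where they carry mycoplasmas even without farming or illness. A survey of the marsh birds would call for cloacal swabs.

The birds being tested, however, are chickens. In them M. synoviae inhabits the upper airways, so s is considerably larger at the trachea. Having geese next door does not change this, and the veterinarian's plan stands. Each step then follows from the formula.

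1. To keep s high, have a trained handler gently pass a fine sterile synthetic swab through the open glottis and touch the tracheal lining.
2. To preserve the DNA, place it in PCR-compatible medium, chill it, and freeze it that day at −20 °C or below.
3. To keep a high, use a validated M. synoviae PCR with an internal amplification control, and repeat inhibited reactions.
4. To guard against false positives and failed runs, include extraction blanks and a positive control.
5. Divide positive hens by hens with valid results, stating the host and swab site.

Because s and a fall short of one, this fraction may somewhat understate carriage. It establishes neither disease nor where any infection came from.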